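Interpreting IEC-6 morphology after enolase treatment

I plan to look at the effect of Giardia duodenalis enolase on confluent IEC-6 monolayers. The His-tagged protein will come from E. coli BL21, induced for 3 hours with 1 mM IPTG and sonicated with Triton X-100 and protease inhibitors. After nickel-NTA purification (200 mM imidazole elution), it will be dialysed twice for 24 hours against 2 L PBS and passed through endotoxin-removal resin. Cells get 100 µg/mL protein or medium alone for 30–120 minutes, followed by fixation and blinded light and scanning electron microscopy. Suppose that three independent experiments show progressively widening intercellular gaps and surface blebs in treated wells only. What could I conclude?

Gaps and blebs report cell retraction, loss of adhesion and membrane stress, whatever the cause. The useful question is therefore whether this preparation would produce them within two hours if its enolase were inert.

Purification reagents are one candidate. For an eluate of roughly 5 mL, two dialyses against 2 L would reduce 200 mM imidazole to the low micromolar range, far below an injurious level. Triton dialyses poorly, but it enters at lysis and should mostly leave during column washing. As a rough estimate, 1% Triton reduced a thousandfold on the column and tenfold in the well gives 0.0001%, against about 0.005–0.01% for rapid membrane damage. It would be a serious candidate mainly if it were also included in the wash or elution buffers.

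Bacterial material is another. Some endotoxin may survive the resin, but traces mainly trigger inflammatory signalling, and overt injury to IEC-6 monolayers generally takes microgram-per-millilitre amounts and longer exposure. BL21 is not a cytotoxic strain, so minor co-purifying proteins are also an unlikely cause. Finally, the added PBS dilutes the medium, but a stock near 1 mg/mL would lower calcium by only about a tenth, far too little to open junctions. Drying for electron microscopy can crack monolayers, but would affect controls too and would not explain progressive changes also seen by light microscopy.

Without an active protein, the treated monolayers would thus most likely resemble the controls. The reasonable conclusion is that the recombinant enolase preparation at 100 µg/mL causes progressive cell separation and blebbing, with enolase itself the likeliest cause. A mock purification from empty-vector bacteria, added at equal volume, would strengthen that attribution. The images alone do not establish the mode of any cell death, a requirement for catalytic activity, or that infection delivers comparable concentrations.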